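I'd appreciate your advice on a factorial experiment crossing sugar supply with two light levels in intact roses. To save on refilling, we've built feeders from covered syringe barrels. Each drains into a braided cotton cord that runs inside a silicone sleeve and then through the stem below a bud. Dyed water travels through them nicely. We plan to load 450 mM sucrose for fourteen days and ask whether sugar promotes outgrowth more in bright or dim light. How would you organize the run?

I would change the feeder first. Your cord is still a cotton wick, and sugar at 300 mM or above can crystallize along wicks even when they are shielded from drying. Neither the sleeve nor the dye check guarantees sucrose delivery. If deposits differ between cabinets, unequal dosing could even look like an interaction with light. Diluting the feed would leave your intended dose untested, so keep 450 mM and put plant tissue directly into the liquid.

1. Make up sucrose at 154 g/L. Prepare mannitol at approximately matching osmolarity, about 82 g/L, and randomize plants to the two solutions within each light level.
2. Clip a filled 1.5 mL tube to a stake beside the leaf attached at the target node.
3. Cut away its leaflets, sparing the two closest to the stem. Put the freshly cut end of the central stalk, the rachis, straight into the tube to limit air entry.
4. Replenish often enough to keep that end covered. Weigh tubes before and after refilling, alongside a plant-free evaporation blank in each cabinet.
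5. After a week, shorten the rachis by 0.5 cm and resubmerge it immediately. Do this sooner if weight loss falls to that of the blank.
6. In extra plants, supply about 3% of the sucrose as ¹³C-sucrose. On days four and eight, check the bud's internode and both neighbors for enrichment over water-fed plants.
7. Include wick-fed benzylaminopurine at 50–500 µM under both light levels to show that the buds can grow. Cotton is fine for this dilute hormone.

Estimate the sucrose effect against rachis-fed mannitol at each light level, then compare those effects. The concentration limit rests on visual observations in one cultivar, and delivery beyond day eight is unconfirmed, so continue weighing through the second week.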